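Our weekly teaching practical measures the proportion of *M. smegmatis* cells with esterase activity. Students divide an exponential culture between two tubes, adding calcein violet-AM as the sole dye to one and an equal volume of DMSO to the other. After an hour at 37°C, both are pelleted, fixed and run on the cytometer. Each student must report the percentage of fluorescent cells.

1. **Check which dyes were added.** When Sytox green accompanies calcein, live cells can acquire green background, and their Sytox boundary has to follow the stained live cluster. These tubes contain no Sytox, so a conventional threshold from the unstained control is appropriate.
2. **Select bacteria with the same scatter gate in both files.** Debris would otherwise inflate the negative count.
3. **Display the 450/50 signal from the 405 nm laser as a histogram.** One dye needs only one fluorescence axis.
4. **Place the threshold at the upper edge of the DMSO control.** These cells went through the same handling, so they show how bright a cell is without calcein.
5. **Apply that threshold unchanged to the stained tube.** Divide the events above it by all gated bacteria and multiply by 100. Make no correction for fixation, since calcein is retained in formaldehyde.
6. **Report the result as the percentage of esterase-positive cells.** Enzyme activity alone does not establish that a cell can form a colony.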